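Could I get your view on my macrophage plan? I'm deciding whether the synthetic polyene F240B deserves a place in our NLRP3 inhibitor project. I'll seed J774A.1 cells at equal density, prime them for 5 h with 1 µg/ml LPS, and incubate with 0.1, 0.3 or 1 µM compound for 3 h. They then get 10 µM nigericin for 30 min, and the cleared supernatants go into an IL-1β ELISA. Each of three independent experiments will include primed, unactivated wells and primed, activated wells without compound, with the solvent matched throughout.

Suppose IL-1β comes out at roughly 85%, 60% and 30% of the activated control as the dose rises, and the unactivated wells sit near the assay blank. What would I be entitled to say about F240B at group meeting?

Let's ask what else could lower IL-1β in these wells. Solvent is matched, and the compound arrives after five hours of priming, so it cannot have blocked the initial LPS response. A greasy polyene may stick to plastic, bind serum or degrade in light, but those losses would make us underestimate its potency.

Could we simply be killing the cells? To explain the top dose that way, we would need to lose roughly 70% of the responding cells within three and a half hours at only 1 µM. That is severe, rapid toxicity, and it should be obvious under the microscope. Some polyenes do permeabilise membranes, but in primed macrophages the resulting potassium loss tends to trigger IL-1β release. Killing is therefore an unlikely main explanation, and an LDH measurement with compound alone would check it. We would sample without nigericin, which itself causes lysis.

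The other question is where the compound acts. Three hours is long enough to lower pro-IL-1β or NLRP3 levels, and the ELISA cannot distinguish that from blocked assembly, cleavage or release. This limits our claim about mechanism, while leaving the reduction intact.

So we can say that F240B dose-dependently reduces nigericin-triggered IL-1β release from LPS-primed J774A.1 cells, by about 70% at 1 µM, with half-maximal inhibition at roughly 0.4 to 0.5 µM. That earns it a place in the project, although we have not shown direct or selective NLRP3 inhibition. Alongside viability, we would next examine pro-IL-1β, caspase-1 cleavage and ASC specks.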